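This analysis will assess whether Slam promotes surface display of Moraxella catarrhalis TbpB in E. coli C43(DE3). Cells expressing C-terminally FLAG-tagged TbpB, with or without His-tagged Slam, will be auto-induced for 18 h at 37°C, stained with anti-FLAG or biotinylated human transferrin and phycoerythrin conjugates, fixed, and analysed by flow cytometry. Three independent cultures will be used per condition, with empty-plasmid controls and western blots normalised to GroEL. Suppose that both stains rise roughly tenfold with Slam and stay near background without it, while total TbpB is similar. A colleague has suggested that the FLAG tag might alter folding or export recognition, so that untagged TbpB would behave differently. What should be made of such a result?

Antibodies and transferrin are too large to cross an intact outer membrane, so staining before fixation reports TbpB that is accessible from outside the cell. The two probes give complementary information: anti-FLAG detects the exposed C-terminus, while transferrin binding requires a properly folded binding surface. The GroEL-normalised blots distinguish a change in location from a change in amount.

The tag could in principle disturb folding or recognition by Slam, but the proposed result would leave little room for either. A seriously misfolded protein would not bind transferrin, and a tag that blocked recognition would suppress the response to Slam. The same construct is also present in both conditions. To create a false dependence, this short peptide would have to block an independent export route in E. coli while allowing Slam to rescue it. That is implausible, since outer membrane lipoproteins in E. coli ordinarily remain facing the periplasm. The tag might modestly alter export efficiency, but that would not change the conclusion, and an untagged construct is not needed to reach it.

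A roughly tenfold rise in both stains across three cultures, with similar total TbpB and near-background staining without Slam, will therefore be read as showing that Slam promotes surface display of folded, transferrin-binding M. catarrhalis TbpB in E. coli C43(DE3).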